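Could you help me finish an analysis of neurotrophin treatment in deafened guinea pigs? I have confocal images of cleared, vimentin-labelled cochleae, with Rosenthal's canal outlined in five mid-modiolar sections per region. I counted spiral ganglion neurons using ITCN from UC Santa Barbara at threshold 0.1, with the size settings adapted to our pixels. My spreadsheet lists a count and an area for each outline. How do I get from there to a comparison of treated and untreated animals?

You can use your counts as they stand. ITCN overcounts when it runs at threshold 0.0, as the ImageJ website's version reportedly does, but you used the Santa Barbara version at 0.1. Scaling down for that problem would understate survival.

Convert each row to neurons per 10,000 µm² with 10,000 × count / area in µm². Average within each animal, then compare the groups. Make the usual blind manual check on some identical areas from every turn, and give the plug-in's source and threshold in your methods.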